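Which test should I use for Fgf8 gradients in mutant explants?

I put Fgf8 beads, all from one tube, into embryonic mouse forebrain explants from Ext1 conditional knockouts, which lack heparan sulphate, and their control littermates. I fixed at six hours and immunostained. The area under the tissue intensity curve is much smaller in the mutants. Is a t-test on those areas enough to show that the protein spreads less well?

Best answer: No, because beads from one tube may no longer be equal after six hours in different tissues. Without heparan sulphate, a bead can lose something like half its signal in hours, and an initially strong gradient can collapse. That expectation rests on limited evidence from enzyme-treated tissue, and not every mutant depletes its beads, so check yours.

Reopen your images and measure a narrow band just inside each bead's rim, subtracting blank-bead background. If the rims are saturated, reimage all of them at one shorter exposure. Then repeat the experiment with both genotypes side by side, adding fixations at one, two and four hours. Analyse rim intensity by genotype and time using two-way ANOVA, and inspect the confidence intervals.

At times when the rims match, differences in profile area and slope can be read as tissue effects. If mutant rims fade, report that and use the earlier, matched times. Dividing by the six-hour rim value isn't a validated fix, since the surrounding protein left the bead earlier. A depleted endpoint alone cannot distinguish poor spread from a failing supply.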